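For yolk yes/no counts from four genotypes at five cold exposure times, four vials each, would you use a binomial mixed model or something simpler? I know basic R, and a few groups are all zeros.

I'd start with something simpler: a bias-reduced binomial GLM with one row per vial. All-zero groups can cause separation, giving huge estimates and standard errors, and an ordinary mixed model won't fix that.

With the brglm2 package loaded and time as a factor, use `glm(cbind(yolk, no_yolk) ~ genotype * time, family = binomial, data = d, method = "brglmFit")`. Keep the zero groups in. Then use `emmeans(fit, pairwise ~ genotype | time, type = "response")` from emmeans, where fit is your saved model, for probabilities and adjusted comparisons. Plot the individual vial proportions beside the estimates.

This assumes that vials within a group vary only by sampling chance. To check, divide the sum of squared Pearson residuals by the residual degrees of freedom, leaving out the all-zero groups for this check because they pull the ratio down. Near 1 is fine.

If it's above roughly 1.5, or the vials came from separate runs, I'd move to a mixed model with weak priors. In blme, use bglmer with `(1 | vial)` and `fixef.prior = normal(sd = 2.5)`, giving every vial a unique ID and adding run as a fixed effect if there are only a few.

Treating time as numeric saves parameters and may remove the separation, but do so only if your plot shows a steady trend in every genotype. In newly eclosed melanogaster held near 11°C under short days, yolk incidence can rise, dip around three weeks and rebound as arrest weakens. A single slope would hide that dip, whose timing and depth may differ among genotypes.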